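Dear student,

A blank blot can persuade you that peroxide doesn't cross-link the protein p53. Yet cells raised in low glucose show the links, probably because they have less fuel for removing them. Moving glucose-rich cells into buffer for the treatment doesn't help. How material was grown can decide a later test, which brings me to your question.

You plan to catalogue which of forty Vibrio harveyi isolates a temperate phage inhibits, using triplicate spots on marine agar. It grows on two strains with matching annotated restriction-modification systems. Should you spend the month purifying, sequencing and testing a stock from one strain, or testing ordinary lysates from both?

Your first option samples a single upbringing, and biological material can keep the marks of its past under uniform testing. Your propagation strain corresponds to the glucose, and purification to the last-minute buffer change. You could catalogue a phage as narrow when only that stock is.

In temperate V. anguillarum phages, changing the producing strain can move the spot-test range from about 10% to 70% of a panel, possibly through DNA methylation. Identical genomes, CsCl purification and matching defence genes don't ensure agreement. For your species this is a suspicion, so test both lysates. Spot them side by side at equal titre and record each separately. If they differ, passage each through the other strain, and see whether the range follows the latest host.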